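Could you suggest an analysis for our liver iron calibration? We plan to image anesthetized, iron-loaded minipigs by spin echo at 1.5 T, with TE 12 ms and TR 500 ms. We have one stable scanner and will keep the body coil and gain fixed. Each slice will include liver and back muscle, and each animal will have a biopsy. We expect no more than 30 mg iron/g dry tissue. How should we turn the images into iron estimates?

At this timing and iron level, minipig liver signal fits biopsy iron better alone than after the customary division by muscle. That holds on at least one 1.5 T scanner, where dividing costs a few hundredths of R². Division is meant to cancel arbitrary scaling, which your setup already holds steady.

Measure the mean signal S in a 10 × 10 mm region of uniform liver, clear of vessels and artifacts. Fit ln(biopsy iron) = a + bS, then estimate iron as exp(a + bS). Use that liver-only calibration for this scanner, coil and gain.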